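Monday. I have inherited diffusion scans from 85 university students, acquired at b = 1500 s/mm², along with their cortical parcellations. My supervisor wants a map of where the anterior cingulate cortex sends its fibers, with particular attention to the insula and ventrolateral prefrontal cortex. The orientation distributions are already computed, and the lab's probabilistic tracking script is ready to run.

I can't trust an empty result here. These fibers cross big front-to-back bundles that capture streamlines, even with probabilistic sampling. If my first pass shows few lateral routes, I'll align everyone and compute the between-subject standard deviation for each voxel and direction in the deep frontal crossing. Then I'll divide each person's amplitudes there by those deviations and track again with identical settings. That should lift small, consistent orientations. There is no human ground truth, and multi-tissue deconvolution is untested, so I'll compare routes with macaque tracing and keep both maps.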